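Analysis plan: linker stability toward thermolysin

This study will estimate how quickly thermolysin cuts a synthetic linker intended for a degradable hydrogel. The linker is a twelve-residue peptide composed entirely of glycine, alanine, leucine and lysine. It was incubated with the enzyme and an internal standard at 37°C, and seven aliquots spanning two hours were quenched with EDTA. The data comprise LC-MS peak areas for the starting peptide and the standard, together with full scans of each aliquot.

Quantify the unmodified linker alone. Divide its area by the internal standard area, express each ratio as a percentage of time zero, and fit a decay if it falls as fragments appear. For first-order loss, the half-life is ln(2)/k, where k is the fitted rate constant.

Oxidized full-length forms must be added to the parent signal when a peptide oxidizes during incubation, chiefly at methionine, because they remain uncleaved. This linker has no methionine, cysteine, tryptophan or other readily oxidized residue. Its parent ions therefore represent the uncut material, and the ordinary calculation applies.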